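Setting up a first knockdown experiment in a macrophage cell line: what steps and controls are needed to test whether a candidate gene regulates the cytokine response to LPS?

I would knock the gene down with two or three independent siRNAs, confirm depletion, and compare their LPS responses with a non-targeting control. Macrophages transfect poorly and react to foreign RNA, so optimize delivery first.

For RAW 264.7 cells, start with 10 to 50 nM siRNA and a reagent such as RNAiMAX. For THP-1, differentiate with 25 to 50 ng/mL PMA for 48 hours and rest for at least a day before transfecting. Aim for at least 70% mRNA loss at 48 hours with good viability, and check protein at 48 to 72 hours. If lipid delivery fails, try electroporation. Lentiviral shRNA or CRISPRi is better for long-lived proteins or extended studies.

Next, titrate ultrapure LPS from 0.1 to 100 ng/mL and choose a submaximal dose, often 1 to 10 ng/mL, since saturation can hide an effect. Keep the serum lot constant and use low-passage, mycoplasma-free cells.

The main experiment should include untreated cells, reagent alone, non-targeting siRNA, each candidate siRNA and a positive control against TLR4 or MyD88, all with and without LPS. Stimulate in fresh medium 48 to 72 hours after transfection. Collect RNA at 2 to 4 hours for TNF, IL6 and IL1B, and supernatants at about 6 and 24 hours for TNF and IL-6 ELISAs. Secreted IL-1β is a poor first readout because it usually needs a second stimulus.

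Confirm knockdown in stimulated wells at harvest too, even if LPS does not induce your gene in control cells, since silencing may weaken during stimulation. If the target has recovered, an unchanged response is inconclusive, so try an earlier harvest or CRISPR knockout. Normalize RNA to two stable reference genes and secretion to viable cell number, and check IFIT1 in unstimulated wells to catch an interferon response to the siRNA.

Run at least three independent experiments, treating each as one replicate. A consistent change with two siRNAs in healthy cells is good evidence of regulation, and rescue with an siRNA-resistant cDNA makes it convincing.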